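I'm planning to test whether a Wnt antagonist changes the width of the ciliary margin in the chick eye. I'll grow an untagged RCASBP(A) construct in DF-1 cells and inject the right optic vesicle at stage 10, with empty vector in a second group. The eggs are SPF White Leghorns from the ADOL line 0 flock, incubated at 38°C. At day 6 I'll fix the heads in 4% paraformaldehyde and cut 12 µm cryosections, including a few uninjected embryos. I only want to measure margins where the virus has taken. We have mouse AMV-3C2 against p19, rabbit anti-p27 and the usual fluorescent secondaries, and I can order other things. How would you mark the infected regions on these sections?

Your construct has no tag, so the marker has to be either something the virus makes or the antagonist transcript itself. RCASBP(A) is replication competent, and infected cells make Gag, which includes both p19 and p27. Either of your antibodies should therefore mark the antagonist and empty-vector groups on equal terms.

The first thing that could mislead you is endogenous viral protein, since many chickens carry related proviruses that express Gag and can make uninfected tissue look positive. Line 0 was bred to lack those ev loci, so that concern falls away with your eggs. The line is also susceptible to subgroup A, so entry should not be an obstacle.

Timing and processing look suitable too. Injection at stage 10 leaves over four days for spread through dividing neuroepithelium, and paraformaldehyde-fixed cryosections are a normal preparation for AMV-3C2. Pigment can obscure fluorescence in the outer layer, but the inner layer containing the margin is unpigmented and should remain readable.

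Gag does not strictly prove that the insert is expressed, because RCAS can lose inserts as it spreads. With an insert within the usual size limit and an early-passage stock, I would not add in situ hybridisation for that reason alone. A secreted antagonist may also act beyond the infected cells, but that does not undermine selecting infected margins. It just means your comparison should be with infected empty-vector margins, as neighbouring negative patches may be affected.

I would use AMV-3C2 with a fluorescent anti-mouse secondary and DAPI on the sections you measure, which leaves the rabbit channel free for a margin marker, and I would order nothing new for detecting virus. Stain your uninjected embryos alongside to set the background threshold, and decide how much of a margin must be positive before you measure any widths. I am very confident this will show where the virus has taken.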